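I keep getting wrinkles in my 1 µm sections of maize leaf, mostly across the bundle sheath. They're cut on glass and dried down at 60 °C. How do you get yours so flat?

Give the sections more time to spread before they dry. The thick bundle sheath walls expand differently from the surrounding resin, and fast drying traps the folds.

Float each section on a large drop of distilled water on a clean, coated slide. Warm it at 40 to 45 °C for 5 to 10 minutes, let it dry, then bake at 60 °C. For epoxy, wave a chloroform swab just above the floating section in a fume hood.

If the wrinkles are already there as sections leave the knife, use a fresh edge, trim a smaller face and cut more slowly, or try a histo diamond. Folds that persist in the same cells suggest poor infiltration, so next time use 1 mm leaf strips, vacuum during fixation and several days in resin.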